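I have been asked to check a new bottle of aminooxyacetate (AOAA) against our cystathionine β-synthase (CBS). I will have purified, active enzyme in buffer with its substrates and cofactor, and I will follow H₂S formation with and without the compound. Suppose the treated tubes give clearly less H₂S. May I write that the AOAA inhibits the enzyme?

What could separate the H₂S I measure from the activity I care about? In a culture, quite a lot could. Cells both make and consume sulfide, and AOAA inhibits many pyridoxal phosphate enzymes. I remember that aerobic *Shewanella oneidensis* in LB releases more H₂S with 50 μM AOAA, and that its supposed CBS proteins are annotated as cysteine synthases. If I had whole cells and only a sequence match, I would allow for either direction and follow a repeatable increase with a *cysK* deletion and complement.

My tubes, though, hold one enzyme, and I know it is active CBS. There is no cysteine synthase to take sulfide away and no second enzyme to supply it. Nothing here rests on homology, and mutants would have no question to answer.

So I will run matched reactions for the same time, keep the readings within the assay's range, and calculate the fraction inhibited as 1 − (treated rate ÷ untreated rate). If the treated rate is lower, I will record it as inhibition of CBS.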